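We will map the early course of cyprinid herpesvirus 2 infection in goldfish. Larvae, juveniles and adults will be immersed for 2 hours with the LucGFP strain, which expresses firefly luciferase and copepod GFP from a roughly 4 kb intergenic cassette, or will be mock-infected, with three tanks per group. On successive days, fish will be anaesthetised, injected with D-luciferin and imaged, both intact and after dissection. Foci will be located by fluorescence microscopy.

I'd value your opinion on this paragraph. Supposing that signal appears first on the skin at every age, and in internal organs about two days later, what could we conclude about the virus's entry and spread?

Luciferase signal marks cells expressing the viral genome, immersion leaves the natural entry routes available, and dissection exposes organs whose light would otherwise be hidden. The cassette could weaken the virus somewhat, but 4 kb between genes is a small addition to a genome of roughly 290 kb. Any modest fitness cost would be expected to slow infection, without changing which tissue is infected first.

You could therefore reasonably conclude that skin is the main portal of entry and earliest detectable site of infection after waterborne exposure at all three ages, with internal spread following. Report the two-day interval as measured for LucGFP, and keep the design as it stands.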